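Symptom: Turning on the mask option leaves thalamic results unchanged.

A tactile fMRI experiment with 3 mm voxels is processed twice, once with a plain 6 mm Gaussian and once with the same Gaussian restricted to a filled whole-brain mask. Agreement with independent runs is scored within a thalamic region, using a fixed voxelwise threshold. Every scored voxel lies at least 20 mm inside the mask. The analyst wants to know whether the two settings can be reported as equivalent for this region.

Diagnosis: This is expected. A mask weakens smoothing where it removes neighbors that the kernel would otherwise average, as happens throughout a thin cortical ribbon. In that case, a fair comparison needs unsmoothed data and a Gaussian with equal noise reduction. Here the nearest boundary is almost eight kernel standard deviations away, so both filters average effectively the same voxels with the same weights.

Action: Keep the ordinary comparison at 6 mm and report that masking makes no practical difference in this region. Either setting will serve, and no further calibration is needed.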